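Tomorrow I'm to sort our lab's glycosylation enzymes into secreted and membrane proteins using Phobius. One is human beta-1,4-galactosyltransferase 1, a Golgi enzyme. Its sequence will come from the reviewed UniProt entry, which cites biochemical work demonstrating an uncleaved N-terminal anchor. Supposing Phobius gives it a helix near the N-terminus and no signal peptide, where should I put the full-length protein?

An early helix without a signal peptide makes me pause, because that combination turns up in some TransDecoder predictions from de novo transcriptomes, in proteins that otherwise look secreted. A signal peptide filter then removes them. Quite possibly their starts have been placed upstream of the real ones. With sequences of that kind, I'd trim to the methionine nearest the helix, run Phobius again and see whether curated secreted homologs supported the new start.

Does any of that apply here? This sequence is curated, so I'm not depending on a program's choice of start in an assembled transcript. More decisively, the anchor has been shown biochemically to stay on the protein. A helix call would agree with experiment. It would also fit the usual architecture of Golgi glycosyltransferases, which have a short cytoplasmic tail, one membrane span and a catalytic domain in the lumen.

Trimming would only remove real residues. Even if the shortened version scored as having a signal peptide, that prediction wouldn't outweigh direct evidence about the intact enzyme.

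So the ordinary procedure will do. First, I'll download the reviewed sequence and note its accession and version. Second, I'll run Phobius once on the sequence as supplied. Third, I'll confirm that the predicted helix overlaps the annotated anchor, allowing for a few residues' difference at the edges. Fourth, I'll enter the helix coordinates in our table, take the orientation from the curated entry and cite the biochemical evidence beside it.

I'll leave the start where it is and list the full-length enzyme as a type II Golgi membrane protein.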